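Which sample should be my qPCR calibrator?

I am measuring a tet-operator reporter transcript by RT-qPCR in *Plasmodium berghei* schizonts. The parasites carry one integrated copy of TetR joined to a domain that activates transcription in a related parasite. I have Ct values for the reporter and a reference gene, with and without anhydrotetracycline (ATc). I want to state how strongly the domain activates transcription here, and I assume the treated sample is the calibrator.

Reporter transcription in *P. berghei* can come from TetR itself, and ATc shuts that off along with anything your domain adds. Calibrating to the treated sample could therefore make an inactive domain look strong, even one that works in another species.

Calibrate to an untreated, single-copy TetR-only line matched for locus, promoters, reporter, stage and TetR level. With ΔCt defined as reporter minus reference, and efficiencies near 100%, fold activation is 2^(ΔCt of TetR-only − ΔCt of untreated fusion). Credit the domain only if this significantly exceeds one across independent experiments.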